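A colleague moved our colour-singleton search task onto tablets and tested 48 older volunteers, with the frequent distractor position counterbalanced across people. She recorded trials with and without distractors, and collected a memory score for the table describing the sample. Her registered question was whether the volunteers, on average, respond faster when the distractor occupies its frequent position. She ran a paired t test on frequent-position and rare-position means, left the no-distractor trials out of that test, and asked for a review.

The paired test is the right analysis.

This kind of difference score causes trouble when it is used to rank people and is correlated with another ability. People whose attention is captured more strongly have more to suppress, so such a correlation can reflect distractibility. A few extreme participants can also make the ranking look more repeatable than it is. That work requires a capture score from the no-distractor trials, a partial correlation adjusting for it, and reliability estimates with and without bivariate outliers.

Here the registered question concerns the average, and memory only describes the sample. Nothing depends on who suppresses more than whom. A mean benefit can be measured precisely even when individual differences in it are mostly noise, so she can finish in the ordinary way.

1. Retain correct responses and apply the registered response-time exclusions equally to both conditions, so that the cleaning favours neither.

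2. Calculate each volunteer's mean for rare-position distractors and for frequent-position distractors. Subtract the second from the first, giving one difference per person.

3. Inspect those differences for recording errors or severe skew, as for any paired test.

4. Divide their standard deviation by √48 to obtain the standard error. The mean difference divided by this gives t, with 47 degrees of freedom.

5. Report the mean benefit in milliseconds with its 95% confidence interval, which extends about 2.01 standard errors to either side.

6. Compare error rates in the same two conditions, to check that faster responding was not bought with more mistakes.

If the interval lies above zero and accuracy shows no trade-off, she can conclude that distractors interfere less at the frequent position in this group. That conclusion needs neither an adjustment for capture nor a split-half analysis, and I would approve her approach as it stands.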